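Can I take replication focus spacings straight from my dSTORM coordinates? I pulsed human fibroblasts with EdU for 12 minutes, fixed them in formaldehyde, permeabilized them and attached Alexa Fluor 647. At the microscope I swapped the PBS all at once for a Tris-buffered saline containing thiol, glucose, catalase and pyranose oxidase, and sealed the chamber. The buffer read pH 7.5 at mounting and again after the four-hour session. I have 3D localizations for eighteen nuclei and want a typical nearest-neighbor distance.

Yes, use the coordinates at their calibrated scale and measure the distances in the ordinary way, with no shrinkage factor.

A buffer swap becomes a concern when it takes fixed nuclei suddenly to about pH 3.6, as people sometimes do to make YOYO-1 blink. That can remove roughly 40% of the nuclear volume in minutes, although the figure is based on limited evidence. In those experiments it is better to let glucose oxidase acidify the sample over several hours. Your buffer was at pH 7.5 from start to finish, and pyranose oxidase removes oxygen without acidifying. Your nuclei never met the acid, so the usual analysis applies.

1. Confirm the camera pixel size and axial calibration, and correct drift using fiducial beads or cross-correlation.
2. Discard poor fits and merge detections of the same molecule in consecutive frames, with identical settings for every nucleus.
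3. Group the localizations into foci and calculate each centroid. Overlay the groups on the reconstruction to see whether adjacent foci have been merged or single ones split.
4. For each centroid, calculate d = √(Δx² + Δy² + Δz²) to every other centroid in that nucleus and keep the smallest value. Leave out foci that lie closer to the edge of the recorded volume than to their nearest detected neighbor, and check whether doing so changes the answer much.
5. Take the median for each nucleus, then summarize the eighteen medians and their spread. Report focus counts as well, because missed foci push nearest-neighbor distances upward.
6. Repeat with modestly different clustering settings to make sure the conclusion holds.

In your methods, give the buffer composition and both pH readings, and describe the results as distances in fixed cells. Stretching them to compensate for acid contraction would introduce an error. You can keep mounting your samples exactly as you do now.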